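A loose stool is mostly water, yet a rehydration score of intake minus urine counts it all as retained. I've been reading how this favours concentrated milk drinks, whose unabsorbed carbohydrate holds water in the bowel. What strikes me is that the treatment itself enlarges something the score wrongly includes.

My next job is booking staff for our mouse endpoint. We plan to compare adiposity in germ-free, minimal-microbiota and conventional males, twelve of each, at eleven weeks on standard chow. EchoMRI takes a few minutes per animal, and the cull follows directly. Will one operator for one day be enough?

Our treatment also changes something besides the target, and an unselective measurement will add the two together. Scanned fat is my retention score, and caecal contents are my stool water. Full caeca weigh about 3, 1.5 and 0.5 g in these groups, so the germ-free mice stand to be overstated most, hiding any leanness.

Stool can be weighed and deducted, but EchoMRI reads the caecum as fat too inconsistently for that. Adjusted body weights leave the false grams in place, and rescanning after removal pushes conventional readings up. Dissected depots must be our primary measure, so I'll book two people and spread balanced batches over several days. One will weigh each mouse and remove and weigh its caecum. The other, blinded, will dissect and weigh interscapular brown, inguinal and visceral fat.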